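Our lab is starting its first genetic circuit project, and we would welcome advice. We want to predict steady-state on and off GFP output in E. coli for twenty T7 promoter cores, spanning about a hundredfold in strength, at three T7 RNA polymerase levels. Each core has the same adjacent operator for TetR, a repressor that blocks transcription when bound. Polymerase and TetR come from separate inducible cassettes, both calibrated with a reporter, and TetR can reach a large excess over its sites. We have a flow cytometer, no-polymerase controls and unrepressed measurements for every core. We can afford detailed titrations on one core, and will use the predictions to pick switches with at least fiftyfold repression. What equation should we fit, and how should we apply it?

The natural starting point is equilibrium competition, G = B + Ap/(1 + p + r). Here B is background, A is maximal output, p is polymerase level multiplied by a core-specific strength, and r is a scaled TetR level raised to a fitted exponent. It predicts that enough TetR drives every core to background, so any core could reach fiftyfold repression.

Depletion of TetR by its sites is unlikely at large excess. Operator differences are largely removed by the shared sequence, and unknown core strengths are supplied by the unrepressed data. The untested premise is that saturating TetR stops transcription completely.

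There are plausible reasons why it would not. Replication periodically strips the operator, and fast T7 polymerase may fire before TetR returns. Polymerase may also occasionally initiate beside bound TetR and displace it. More repressor shortens the first window but cannot close the second route. Both leaks grow with core strength and polymerase level, and neither appears in no-polymerase controls. Since only 2% leakage exhausts the specification, assuming zero is the riskier position. A constant fitted floor would also mislead, because transferring it across a hundredfold range would flatter stronger cores and penalize weaker ones.

The equation to fit is therefore G = B + Ap(1 + fr)/(1 + p + r), where f is the relative initiation efficiency with TetR bound. It reduces to simple competition if f is zero. At saturating TetR, output approaches B + Afp, and background-subtracted repression approaches 1/[f(1 + p)]. Strong cores at high polymerase may thus be the worst switches, while weak cores are limited by background.

Titrate TetR to a plateau on a strong core at all three polymerase levels, where leakage is most measurable. Fit shared A, f and TetR parameters jointly with the unrepressed data, giving each core only its own strength, then calculate all sixty on and off pairs. Confidence is fairly high that leakage scales with promoter drive, but only moderate that one f transfers, so shortlisted switches need a single fully repressed measurement before acceptance.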